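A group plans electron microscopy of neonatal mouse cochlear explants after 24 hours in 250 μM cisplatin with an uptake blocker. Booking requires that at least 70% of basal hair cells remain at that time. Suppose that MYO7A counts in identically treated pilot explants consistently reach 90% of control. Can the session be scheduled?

Counting treated cells by a marker invites error, since injury can erase the marker alone. Isolated neutrophils, for example, are undercounted by analysers that look for an enzyme they have released. Likewise, 500 μM cisplatin for 24 hours can leave intact hair cells almost unstained for MYO7A, probably by inhibiting protein synthesis, until a day's washout restores it. Exact survival then requires phalloidin and nuclear scoring.

Some fading may occur in this pilot too, but it can only lower the count. If 90% are visible, at least that many are present, and finding dim cells could only widen the margin over 70%. The MYO7A count answers the question, and the group should book the session.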